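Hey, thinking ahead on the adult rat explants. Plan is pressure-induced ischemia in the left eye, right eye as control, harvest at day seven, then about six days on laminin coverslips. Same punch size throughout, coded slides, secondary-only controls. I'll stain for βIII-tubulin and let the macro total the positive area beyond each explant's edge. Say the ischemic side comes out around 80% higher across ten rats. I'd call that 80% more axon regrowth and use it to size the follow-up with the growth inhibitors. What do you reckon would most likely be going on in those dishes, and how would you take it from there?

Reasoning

I take these to be retinal explants. Pressure ischemia kills many ganglion cells within a week, so 80 percent more regrowth would require the survivors to do far better than controls. Injury can prime regeneration, particularly if the cannula nicks the lens, so that is possible, but I want to know what else could produce the signal.

Equal punches and coded slides deal with starting size and observer bias. Secondary-only controls address autofluorescence and nonspecific secondary binding, but cannot tell me which cells really contain βIII-tubulin. The macro counts all of them.

That brings me to the laminin, which supports cell migration as well as axon growth. Ischemia makes Müller glia and astrocytes reactive, and six days on laminin gives them time to crawl out and spread. βIII-tubulin is a good neuronal marker in intact retina, but reactive or dedifferentiating cells, including cultured Müller glia, can express it too. One flattened cell covers as much area as a long stretch of thin axon, so a modest difference in emigration could dominate the total. It would also favour the ischemic side consistently across all ten rats. An inhibitor that merely reduced glial spreading would then appear to block regeneration.

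My leading expectation is that much of the excess would be migrating, βIII-positive glia, with true axon growth increased by less, unchanged or even reduced. I am only moderately sure of that explanation, but quite sure that area alone cannot establish 80 percent more regrowth.

Before sizing the follow-up, I would co-stain with a nuclear dye and glial markers such as vimentin and GFAP, then count only thin, glial-marker-negative, βIII-positive fibres traceable to the explant at fixed distances from its edge. I would power the inhibitor experiment on the paired difference in that count per rat.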